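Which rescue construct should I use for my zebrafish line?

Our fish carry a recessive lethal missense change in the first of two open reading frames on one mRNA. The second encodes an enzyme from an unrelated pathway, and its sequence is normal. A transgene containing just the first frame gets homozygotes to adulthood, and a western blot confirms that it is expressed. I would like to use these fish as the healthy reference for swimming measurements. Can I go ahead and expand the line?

Two proteins made from one message can both be depleted by a single point mutation, even when their jobs are unrelated. Your fish might have enough enzyme to survive but too little to swim normally. Build the reference with both reading frames intact and naturally arranged. Run replicated blots for the enzyme, dividing each signal by its loading control and then by the wild-type ratio. A shortage that remains with your present transgene but disappears with both frames implicates both products. The evidence comes from one fly allele, so also check swimming against background-matched wild type.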